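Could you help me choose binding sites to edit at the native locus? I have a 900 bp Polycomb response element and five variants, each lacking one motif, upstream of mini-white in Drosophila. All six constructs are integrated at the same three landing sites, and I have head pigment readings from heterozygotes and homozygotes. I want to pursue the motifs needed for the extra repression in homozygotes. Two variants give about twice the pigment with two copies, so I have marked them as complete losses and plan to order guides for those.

Each pigment reading combines what the reporter does at its landing site with what your fragment does to the reporter. Mini-white alone roughly doubles in homozygotes at some sites, but at others it can rise severalfold, even around tenfold. A variant that doubles may therefore retain substantial pairing-sensitive silencing (PSS). Evidence on the size of this excess is limited, so measure it before ordering guides.

1. Integrate the otherwise identical, fragment-free reporter at each site. This matters most, because without it PSS in your two variants is undetermined.
2. Measure heterozygotes and homozygotes of the control and test lines together, matched for age and sex. Use 30 to 50 heads per extraction.
3. At each site, calculate PSS score = (test heterozygote / test homozygote) / (control heterozygote / control homozygote), carrying through uncertainty from all four measurements. Scores near 1 mean little or no PSS, and scores clearly above 1 indicate PSS. If your control rose tenfold, a doubling variant would still score 5.
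4. For each zygosity, divide control pigment by test pigment. Report these two repression indices and all four pigment values, since a mutation can shift the score through either genotype. Treat scores as imprecise when readings approach background.
5. Compare variants at two or more sites where the intact element shows strong PSS. A site where it scores near 1 cannot reveal a loss.
6. Check Polycomb dependence by crossing the intact and empty lines into a Polycomb mutant background, including transgene homozygotes. Only the line carrying the element should darken.
7. Prioritize motifs whose removal repeatedly lowers the score by relieving repression in homozygotes.

This ranking describes reporter output in adult eyes. Your edits will test whether the same motifs matter at the native locus.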